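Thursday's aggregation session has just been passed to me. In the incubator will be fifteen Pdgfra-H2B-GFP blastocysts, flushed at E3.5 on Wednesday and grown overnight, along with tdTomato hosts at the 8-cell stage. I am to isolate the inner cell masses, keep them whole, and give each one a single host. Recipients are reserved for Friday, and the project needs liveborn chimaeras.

My instinct is to put epiblast against host, but that would leave the sorted primitive endoderm facing out. It would remain there where trophectoderm ought to form, and I could get implantation sites with no pups to follow.

What I need at every contact is green against red. I will keep each pair apart in M2 with phytohaemagglutinin, roll the GFP-positive endoderm round to face the blastomeres under fluorescence, and nudge until they stick. Once they are rinsed and in their wells, I will make sure that the epiblast still points away.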